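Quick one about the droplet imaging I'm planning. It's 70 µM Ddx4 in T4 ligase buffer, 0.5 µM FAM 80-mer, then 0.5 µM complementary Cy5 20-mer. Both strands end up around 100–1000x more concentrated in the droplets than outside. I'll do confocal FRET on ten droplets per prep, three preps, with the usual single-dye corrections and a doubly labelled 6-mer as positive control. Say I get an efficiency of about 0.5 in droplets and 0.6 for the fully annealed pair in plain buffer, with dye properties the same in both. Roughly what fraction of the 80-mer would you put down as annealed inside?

Let's treat the donors as two populations, with annealed 80-mers transferring at 0.6 and unpaired ones at zero. That gives 0.5/0.6, or about 0.83. We then need to ask whether unpaired donors really sit near zero when the strands are so concentrated.

Multiplying 0.5 µM by 100–1000 suggests 50–500 µM acceptor, but the enrichment is relative to the depleted outside phase. If droplets occupy roughly 0.3% of the volume, a reasonable estimate for 70 µM protein, mass balance gives about 40–125 µM inside. With a Förster radius near 5 nm, randomly placed acceptors need to reach a few millimolar to give an efficiency of 0.5. At our concentrations we expect only roughly 0.02–0.06.

We can put the upper value into the calculation. Unpaired donors then read 0.06 and paired donors about 0.62, so the annealed fraction becomes (0.50 − 0.06)/(0.62 − 0.06), or about 0.78. Even the generous 500 µM case, with a background near 0.2, leaves about 0.6 annealed. Proximity could account for the whole signal only if the strands clustered tightly within the droplets, and we have no particular reason to expect that. A noncomplementary Cy5 20-mer at matched droplet concentration would measure this background directly.

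We should also ask whether 0.6 remains the right value for a duplex inside. Ddx4 droplets can destabilize duplexes and compact single strands. Melting is already what our calculation measures, while compaction would matter mainly if a flexible single-stranded stretch separated the dyes. With labels on or beside the paired segment and unchanged dye properties, the reference should transfer reasonably well.

We would put down roughly 80% of the 80-mer as annealed inside the droplets, with random proximity lowering the uncorrected 83% by only a few points.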